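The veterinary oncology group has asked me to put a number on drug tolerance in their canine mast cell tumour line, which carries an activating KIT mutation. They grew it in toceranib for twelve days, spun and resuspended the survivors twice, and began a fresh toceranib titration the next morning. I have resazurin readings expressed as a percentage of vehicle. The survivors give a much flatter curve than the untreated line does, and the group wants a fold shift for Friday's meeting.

Every point on that curve is divided by the vehicle wells, so I need to know what KIT was doing in them. If it was still off, extra toceranib had little left to inhibit, and the curve would flatten for that reason. Suppose lingering inhibition cut the vehicle signal by a quarter. A true 60% would then read as 60/0.75, or 80%. Growth-rate correction would inherit the same control.

I don't know how quickly toceranib's effect clears from these cells. I'll ask for their exact wash to be repeated, with lysates on days 0, 1, 3, 7 and 15 and at readout. From phospho-KIT/total KIT ratios, I'll calculate recovery as (washed − on-drug)/(parental − on-drug). Phospho-ERK won't do, because other receptors can restore it.

Simply resting the cells for weeks could erase their tolerance. I'll therefore repeat the titration at the earliest recovery, beside parental, on-drug and freshly washed cells, with starting counts for each. If KIT is already active the morning after washing, their curve stands. Until I know that, Friday's number is provisional and may overstate tolerance.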